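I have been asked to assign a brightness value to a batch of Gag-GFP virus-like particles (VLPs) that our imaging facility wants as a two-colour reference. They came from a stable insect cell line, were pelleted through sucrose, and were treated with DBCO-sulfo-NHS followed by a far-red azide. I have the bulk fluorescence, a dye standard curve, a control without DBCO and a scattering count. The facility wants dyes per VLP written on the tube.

Most people would divide background-corrected dye by particle count and write that down. But that mean, M, includes extracellular vesicles that came through the sucrose. Budding from the same cells does not make them equally reactive, and a vesicle minority can take nearly all the dye. I don't know whether insect material behaves that way, so I need to test whether vesicles alone explain my signal.

I'll count GFP particles by fluorescence tracking to get the vesicle fraction, f = 1 − VLPs/total. Then I'll label vesicles from Gag-free cells, matching culture history, vesicle concentration and reaction conditions, to get their dyes per particle, E. Assuming they resemble the vesicles in my batch, each VLP averages (M − fE)/(1 − f) dyes, with replicate errors propagated. If E is close to M/f, there may be nothing left to credit to VLPs.

I'll also image both colours, pair peaks within about 200 nm, and record the double-positive share of GFP particles and their brightness against dye-only spots. The tube stays blank until then.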